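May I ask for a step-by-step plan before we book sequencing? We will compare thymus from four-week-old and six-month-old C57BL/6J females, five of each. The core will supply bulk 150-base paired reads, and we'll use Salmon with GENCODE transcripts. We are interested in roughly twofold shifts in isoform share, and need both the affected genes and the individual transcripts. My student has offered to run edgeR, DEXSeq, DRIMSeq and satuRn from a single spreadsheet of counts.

Use edgeR as the primary test, and drop the single spreadsheet. Reads that fit several isoforms inflate transcript count variance. Dividing by the quantification overdispersion restores the normal mean-variance trend, but only some tools benefit.

1. Run Salmon with 100 Gibbs resamples for each mouse, and import with catchSalmon.

2. Keep the raw estimates, and make a second table with `catch$counts / catch$annotation$Overdispersion`. Filter and normalize after dividing.

3. Analyze the divided table with glmQLFit and diffSplice, using edgeR 4.6.0 and limma 3.64.0 or later. Take both gene and transcript results from here. In simulated two-group mouse experiments with changes of your size, it ranks best and controls the false discovery rate (FDR). How far division itself is responsible is still unsettled.

4. If your student runs DEXSeq, supply divided counts and report only genes. Division brings that FDR under control, while the transcript tests are too liberal on either table.

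5. For satuRn, supply raw estimates, because division worsens its rankings. Its recommended empirical P-values yield few or no discoveries at five per group, so an empty list means little. Leave out DRIMSeq, whose FDR stays excessive.

6. Check these choices yourselves, as results differ from lab to lab. Simulate several datasets with known switches and unchanged genes, using your annotation, variability and group sizes. Simulate reads and put them through Salmon, since simulating counts would skip the assignment step. Run edgeR and each other candidate on both inputs.

7. Filter the inputs separately, then repeat with one shared transcript list. If a difference vanishes, that points to filtering. If it persists, the divided values are implicated, but you haven't learned why.

Reject any option with excessive FDR and choose the most powerful one left. Where the differences are no bigger than the scatter between runs, proceed with edgeR diffSplice on divided counts.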